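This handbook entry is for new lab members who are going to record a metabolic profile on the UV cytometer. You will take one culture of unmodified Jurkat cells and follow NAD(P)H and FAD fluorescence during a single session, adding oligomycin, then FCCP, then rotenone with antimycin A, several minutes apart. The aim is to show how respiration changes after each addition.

The redox ratio can mislead when cells with a chronic respiratory defect are compared with controls, where results differ by lab and the direction needs checking. Here, one unmodified culture receives acute additions, so the usual reading applies.

1. Equilibrate the cells in assay medium and keep the acquisition temperature steady, so that changes reflect the drugs.
2. Gate live single cells, because dead cells and clumps distort fluorescence.
3. Excite at 355 nm and collect NAD(P)H at 450/50 and FAD at 560/40. Calculate FAD/(NAD(P)H+FAD) from the medians to set the baseline.
4. Add oligomycin. Blocking ATP synthase slows NADH oxidation, so NAD(P)H rises and the ratio falls.
5. Add FCCP. Uncoupling speeds electron transport, so NADH is consumed and the ratio rises.
6. Add rotenone with antimycin A. Electron transport stops, so NADH accumulates and the ratio falls again.
7. Plot the ratio against time and mark each addition. Read rises as increased respiration and falls as decreased respiration.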